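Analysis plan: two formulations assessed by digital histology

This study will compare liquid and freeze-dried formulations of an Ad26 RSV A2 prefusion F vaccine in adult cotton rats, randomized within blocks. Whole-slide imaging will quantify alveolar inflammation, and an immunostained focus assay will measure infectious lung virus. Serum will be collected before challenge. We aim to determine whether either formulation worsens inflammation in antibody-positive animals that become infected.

The primary population will comprise animals with binding or neutralizing antibodies and infectious lung virus. An A2 challenge would leave this population almost empty, whichever instrument reads the slides, because seroconversion nearly always brings matched protection. We will not raise the inoculum, which adds hardly any breakthrough and tends to increase background alveolitis.

Both arms will instead receive marginal vaccine doses followed, seven weeks later, by 10⁵ pfu of RSV B Wash 18537. Lungs will be collected after five days. Strain mismatch alone is insufficient, since doses of 10⁶ viral particles or more largely cross-protect.

Each formulation will be piloted in two- to threefold steps around 2×10⁵ to 6×10⁵ particles, because that window may not transfer between preparations. We will target roughly 75% seroconversion. Enrollment will equal the required primary population divided by its pilot fraction, plus a margin, with protective-dose groups retained.

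Seropositive infected, seronegative infected and seropositive protected animals will each be compared with mock, prior-infection and formalin-inactivated vaccine controls. Interpretation requires significantly greater alveolitis in the last control than in the other two.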